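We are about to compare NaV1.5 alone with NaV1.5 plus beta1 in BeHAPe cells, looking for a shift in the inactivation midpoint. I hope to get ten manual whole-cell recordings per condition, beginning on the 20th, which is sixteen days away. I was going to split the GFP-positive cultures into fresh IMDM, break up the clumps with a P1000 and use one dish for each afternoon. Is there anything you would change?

Yes. Fresh IMDM and P1000 shear promote blebs that can stop these cells sealing, even with beta1. Start a flask today, hold it a week beyond confluence, and filter its medium at 0.22 µm. On the 19th, lift your transfected cells with Versene, then wash and resuspend in that conditioned medium. Separate them through 10 µm nylon mesh, pipetting minimally, and plate many sparse dishes in the same medium. Each lasts only about 30 minutes in bath solution. This helps only partly, and no seal rate is established, so let your first session set your expectations.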